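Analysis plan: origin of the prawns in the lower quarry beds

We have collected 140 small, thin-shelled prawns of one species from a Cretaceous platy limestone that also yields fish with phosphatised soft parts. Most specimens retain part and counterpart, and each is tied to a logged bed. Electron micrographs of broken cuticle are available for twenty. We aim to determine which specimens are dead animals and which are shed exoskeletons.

Assignments will rest on muscle and disarticulation. Laminated endocuticle will not justify even "probable carcass". That criterion assumes that resorption before moulting destroys the inner layering, and it derives from thick-shelled lobsters. Prawn moults can retain even the fine inner laminae, so it risks counting moults as deaths. The evidence is limited, and the error rate is unknown.

1. We will establish whether comparable specimens in each bed routinely preserve muscle. Only then can its absence indicate moulting. Elsewhere we must rely on disarticulation and depositional context, leaving more specimens unassigned.

2. We will search each body for muscle under visible and 365 nm ultraviolet light, which also reveals nearly transparent moults. Cuticle luminesces too, so glow alone will not count.

3. On apparently empty bodies, we will record emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. Each spectrum will be divided by its maximum and compared with known muscle and cuticle from this quarry. Muscle may add a broad band around 500–700 nm, but local references will decide.

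4. We will record selective carapace loss, with sternum, limbs and pleon still articulated. Decay typically loosens the carapace and then separates the whole cephalothorax from the pleon. Because exposed carcasses also lose carapaces, we will require evidence of quiet water and rapid covering by sediment or microbial mats.

5. Specimens with muscle will be entered as "carcass". Well-exposed bodies lacking the expected muscle will be entered as "moult", most confidently when the carapace is selectively missing. All others will be "indeterminate". Each entry will list its evidence.

Any cuticle feature must be tested against these independently classified groups before diagnostic use. We will not judge thinning or abrasion from the existing fractures, which are uneven and easily misoriented. Comparing thickness would require flat sections from one body position in many similarly sized individuals.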